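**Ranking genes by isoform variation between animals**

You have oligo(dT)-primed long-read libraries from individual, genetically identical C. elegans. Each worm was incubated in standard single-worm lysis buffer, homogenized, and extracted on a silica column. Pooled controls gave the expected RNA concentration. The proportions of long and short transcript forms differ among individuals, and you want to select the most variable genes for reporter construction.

**Check first.** Plot gene-body coverage and cDNA lengths for every animal. Suspect degradation if the worms rich in short forms also show 3′ bias across many unrelated genes.

**Likely cause.** Warm treatment with detergent and proteinase K can break RNA without reducing the amount recovered, regardless of later homogenization. Oligo(dT) priming then captures only the tail-bearing pieces, so uneven damage resembles isoform variation.

**Remedy.** If that bias appears, postpone the ranking and extract fresh worms by milling alone. These settings need piloting.

1. Drop one washed, undigested worm into 350 µL of RLT with 1% beta-mercaptoethanol and a 5 mm steel bead.
2. Without waiting or heating, give it two 2-minute TissueLyser cycles at 20–30 Hz, turning the rack between them.
3. Centrifuge at full speed for 3 minutes, combine the supernatant with one volume of 70% ethanol, and purify with RNeasy.

**Confirm.** Integrity is hard to measure in single animals, so include a pool of about 30 and look for an RNA Quality Number of 8 or higher. Recheck each library's coverage before ranking genes.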